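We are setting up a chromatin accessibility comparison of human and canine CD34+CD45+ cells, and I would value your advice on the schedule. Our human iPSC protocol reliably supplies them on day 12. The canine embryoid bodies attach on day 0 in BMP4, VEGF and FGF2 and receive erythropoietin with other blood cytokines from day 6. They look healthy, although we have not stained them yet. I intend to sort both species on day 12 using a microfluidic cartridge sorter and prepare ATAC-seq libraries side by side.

Keep day 12 for the human cells, but plan on day 7 for the dog cells. Under your canine conditions, the double-positive population shows up on days 6–7, just as the blood cytokines go in, and may have gone by day 9. A day 12 well will look productive because erythroid cells keep accumulating, yet it may contain almost nothing for your gate.

1. Map the canine window first. Taking plating as day 0, stain on days 5, 6, 7, 8 and 9, with supernatant and attached cells in separate tubes. For each, multiply the viable count per well by the fraction positive for both markers. This check matters because the timing is not established across lines, and a protocol change could shift it.
2. Plate canine embryoid bodies four, five and six days after the human day 0. They will then be at days 8, 7 and 6 on the shared sort date. Adjust this if your pilot peaks elsewhere.
3. Scale up with extra wells to reach your library input. Extra days will cost you progenitors.
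4. Save the suspended cells during the day 6 feed. Unless the pilot favours one fraction, harvest them together with the gently dissociated layer. This is a safeguard, as the best approach has not been determined.
5. Collect viable single cells with both CD34 and CD45. Using only one would bring endothelial-like or more mature blood cells into your libraries.
6. Put an aliquot from each species into methylcellulose and read it 14 days later. The canine cells will probably give mostly small erythroid colonies, plus some macrophage and mixed colonies, consistent with primitive-like progenitors.

Judge whether the samples match by developmental stage and colony potential. If the human cells are more definitive, chromatin differences could reflect that. With different protocols, you also cannot attribute the earlier canine timing to species alone.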